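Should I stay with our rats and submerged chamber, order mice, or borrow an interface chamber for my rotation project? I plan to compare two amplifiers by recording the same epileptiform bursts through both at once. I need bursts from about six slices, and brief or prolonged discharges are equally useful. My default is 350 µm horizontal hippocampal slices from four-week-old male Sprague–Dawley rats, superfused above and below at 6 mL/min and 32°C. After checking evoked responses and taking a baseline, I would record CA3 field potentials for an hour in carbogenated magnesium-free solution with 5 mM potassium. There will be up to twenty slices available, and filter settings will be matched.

Six bursting slices out of twenty is a success rate of only 30%, and the preparation serves simply as a signal source. Removing magnesium relieves the block of NMDA receptors, 5 mM potassium raises excitability, and the recurrent connections of CA3 readily synchronize the resulting firing. Horizontal slices from young rats preserve that circuitry well.

If both amplifiers show matching bursts, the alternative explanation is a shared artefact, such as perfusion noise or mains pickup. Such signals should already be present in the baseline, however, whereas epileptiform discharges emerge as magnesium washes out, in tissue whose evoked responses have been confirmed. If the traces differ, variation between slices or drift over the hour cannot be responsible, because each event is recorded through both instruments at once. Matched filters remove the most obvious remaining source of a spurious difference.

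If no bursts appear, poor oxygenation would be the natural suspect in a submerged chamber. That concern applies mainly to slow flow over one face of a thick slice. Here, 350 µm slices receive carbogenated solution on both faces at 6 mL/min and 32°C, which should support network activity well. Incomplete magnesium washout could also produce silence, but rapid exchange for an hour leaves reasonable time for onset, and damaged slices will be identified by their evoked responses. Some healthy slices may still fail to burst, but there is room for fourteen failures.

The more plausible limitation is that the slices produce only brief, interictal-like events, since sustained seizure-like discharges depend more on age, entorhinal connections and chamber conditions. That could matter for a project on seizures, but either pattern serves this comparison. Mice would therefore add an ordering delay, and an interface chamber would add setup time and slower solution exchange, without supplying anything the project lacks.

Stay with the rats and the submerged chamber, and run the protocol as written until about six slices have given usable bursts.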